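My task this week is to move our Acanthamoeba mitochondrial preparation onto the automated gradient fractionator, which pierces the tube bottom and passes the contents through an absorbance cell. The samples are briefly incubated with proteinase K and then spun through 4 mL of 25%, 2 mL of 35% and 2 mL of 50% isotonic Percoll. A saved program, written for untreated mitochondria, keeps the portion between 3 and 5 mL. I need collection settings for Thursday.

Counting from the bottom, that window brackets the 25%/35% boundary at 4 mL. Digested mitochondria may instead lie intact at 35%/50%, which emerges at about 2 mL, so the program could send my sample to waste. Proteolysis probably frees them from clinging, low-density membranes. With layers starting near 1.07, 1.08 and 1.10 g/mL, a slight gain in density is enough to drop a whole step.

I will turn off the waste diversion, correct for tubing volume, and collect the entire gradient in 0.5 mL fractions. An undigested portion of the same preparation will go through the same spin and program. I anticipate its mitochondria near 4 mL and the digested ones near 2 mL.

Absorbance cannot identify an organelle, so I will assay both regions for mitochondrial and contaminant markers before pooling. Protection of an intermembrane-space protein from protease will tell me whether the early peak is intact. The shift rests on one strain, with an inferred explanation, so I will only save a new window once my own paired tubes support it.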